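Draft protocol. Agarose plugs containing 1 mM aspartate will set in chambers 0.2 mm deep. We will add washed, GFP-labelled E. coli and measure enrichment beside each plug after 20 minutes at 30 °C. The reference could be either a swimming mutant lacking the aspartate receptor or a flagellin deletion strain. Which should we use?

Comments. The candidates differ in how they reach a surface that was there before them. Incoming liquid probably leaves a still layer against such a surface, which passive particles cross only by slow diffusion.

Here swimmers would cross an illustrative 50 µm layer in seconds, while the flagellin mutant would need nearly two hours. Expect its profile to show an almost empty band, then a plateau. Dividing by that would exaggerate attraction, so choose the receptor mutant.

1. Run it with aspartate plugs, and run the responsive strain with buffer plugs. Neither should accumulate appreciably.
2. Image opposite sides of about four plugs per condition at 20 minutes.
3. Count in bands no wider than 10 µm, starting at the gel boundary.
4. Divide each profile by its distant plateau, and calculate enrichment against the swimming controls.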